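Living things bring their past to an experiment. A primate retina tested in darkness, exposed to light and then returned to darkness can respond more strongly to faint flashes the second time. The intervening light probably weakens a suppression that normally operates in the dark.

Likewise, a certain respiratory mutant of a bacterium fails in a defined broth when taken from blood agar, yet grows well when taken from a solid version of that broth. Nobody knows why. In both cases, identical tests give different answers depending on what came before.

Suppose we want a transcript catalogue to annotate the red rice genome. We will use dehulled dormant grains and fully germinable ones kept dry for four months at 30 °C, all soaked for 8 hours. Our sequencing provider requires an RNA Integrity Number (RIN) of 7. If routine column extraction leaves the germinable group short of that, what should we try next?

The soak corresponds to the darkness or the broth, and storage to the earlier light or agar. Such afterripening lowers red rice RIN from 8–9 to about 6–7, probably in part through RNA damage. Blaming the columns would waste seed, while enforcing the cutoff would lose transcripts peculiar to that group. Unlike the bacterium, the seeds have no established recovery step: even eight cool, wet days leave RIN low.

Next, extract both groups side by side. If dormant samples score well, and afterripened replicates sit consistently at 6–7 with full germination, accept a treatment effect. Negotiate a threshold near 6 and use one tolerant library method for both. Reserve troubleshooting for falling controls, erratic replicates or values well below 6.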